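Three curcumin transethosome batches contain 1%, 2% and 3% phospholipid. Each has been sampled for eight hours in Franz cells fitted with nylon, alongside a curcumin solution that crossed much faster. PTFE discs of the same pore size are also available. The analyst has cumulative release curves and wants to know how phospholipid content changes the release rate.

Accepting nylon because solution outruns vesicles confuses two sources of slowness. Write the observed root-time slope as k(f,m) = r(f) × h(f,m), where r is formulation f's own rate and h is membrane m's effect on it.

Vesicle association can lower h, widening the solution gap and reordering batches. Solution runs measure h only without vesicles.

Dividing cancels r: k(f,nylon)/k(f,PTFE) = h(f,nylon)/h(f,PTFE). Therefore, measure this ratio for every batch, especially 3%. Variation beyond replicate scatter implicates a membrane without identifying which. So also compare lags (squared horizontal intercepts) and curcumin extracted from used discs, rejecting a membrane that is slower, later and more retentive.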